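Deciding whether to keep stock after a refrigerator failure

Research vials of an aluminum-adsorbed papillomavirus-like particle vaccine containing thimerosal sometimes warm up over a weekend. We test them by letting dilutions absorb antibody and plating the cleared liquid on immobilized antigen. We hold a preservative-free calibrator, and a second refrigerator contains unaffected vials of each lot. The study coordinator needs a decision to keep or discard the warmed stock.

1. Run unaffected vials of the same formulation alongside, identically diluted. Thimerosal reaches the plate and can change slope and lower maximum signal, so the preservative-free calibrator could pass spoiled stock.
2. Fit a four-parameter logistic to the unaffected vials. Fix those plateaus and slope for the warmed vials, checking the fit, because midpoint (EC50) comparisons require matching shapes.
3. Keep stock only if 100 × unaffected EC50/warmed EC50 meets your retention limit.
4. Overlay the unaffected and calibrator curves, since the distortion's size is unestablished for this antigen.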